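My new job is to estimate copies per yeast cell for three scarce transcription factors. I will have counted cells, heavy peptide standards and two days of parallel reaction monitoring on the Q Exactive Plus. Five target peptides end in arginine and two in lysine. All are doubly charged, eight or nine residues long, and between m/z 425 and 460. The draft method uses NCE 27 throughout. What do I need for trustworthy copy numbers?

Each copy number rests on a light-to-heavy ratio. Poor fragmentation affects both partners alike, but the faint native peak will sink into noise first. I therefore need to settle collision energy before spending samples.

For the five arginine peptides, NCE 27 is too harsh. It converts to about 21, whereas their kind usually does best at a direct setting of 10-12 on this machine. Trying 19, 21 and 23 would never get me there.

I'll inject standards at direct 10, the lowest allowed, then go up in twos until the summed fragment area clearly shrinks. If it shrinks immediately, I'll keep 10 and note that the maximum is at the instrument limit. Otherwise I'll take the top of the curve. I'll also confirm that those fragments are clean in yeast digest.

The lysine pair might share this preference, so they get direct 10, 12, 16 and 20 alongside NCE 27, in shuffled order. If a direct setting yields more clean signal, I'll measure their ratios there. If none does, I'll leave those two at NCE 27.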